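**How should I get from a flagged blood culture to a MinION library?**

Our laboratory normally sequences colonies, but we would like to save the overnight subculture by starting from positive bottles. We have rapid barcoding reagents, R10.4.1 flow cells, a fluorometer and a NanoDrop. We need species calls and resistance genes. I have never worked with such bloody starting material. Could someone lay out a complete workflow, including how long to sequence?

Extract the broth directly with an inhibitor-removal kit, and leave the human DNA for the computer to remove.

Getting rid of blood cells first is tempting, but the microbes have multiplied enough to supply most of the DNA. If h is the human share of bases, flawless depletion multiplies microbial output by 1/(1−h), typically about 1.6. In exchange, you may get scanty, impure DNA that destroys pores and costs you the whole run. Beads cannot be relied on to rescue it.

1. Take 1–1.5 mL of broth within about a day of the flag. Begin with a few bottles and negative controls.
2. Follow the standard QIAamp BiOstic Bacteremia protocol, keeping its own pelleting, bead beating and inhibitor removal. Put no differential spin, selective lysis or wash ahead of it.
3. Quantify on the fluorometer and record both NanoDrop ratios, since A260/280 can look fine in unusable DNA.
4. When A260/230 is under 2.2 or A260/280 is under 1.8, use 1.8× AMPure XP beads and measure again. Leave out samples that still fail, because one can spoil the pool.
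5. Barcode 200 ng per sample and load about 12 per flow cell. Leave adaptive sampling off, as its early benefit is short-lived, and monitor the pores.
6. Filter out human reads, classify the rest, and check the calls against routine culture. Species are usually evident within an hour.
7. For resistance genes, continue until the organism's bases divided by its genome size reach 25. Allow about 7–8 hours for staphylococci and 15–20 for Enterobacterales. Keep doing phenotypic susceptibility tests.

The supporting evidence is narrow and the cutoffs are empirical. Depletion is more clearly unnecessary than harmful, and saponin methods may behave differently. If your measured h limits coverage, split some samples, run them with and without depletion on separate flow cells, and compare microbial bases per hour. Uncultured blood still needs depletion.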